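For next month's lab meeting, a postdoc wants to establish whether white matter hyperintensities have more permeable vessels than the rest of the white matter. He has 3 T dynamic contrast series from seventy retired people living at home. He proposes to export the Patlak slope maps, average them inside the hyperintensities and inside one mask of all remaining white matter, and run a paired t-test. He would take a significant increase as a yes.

The test would show whether hyperintensities leak more agent per volume of tissue. It cannot say whether their vessels are more permeable, because under slow leakage the slope is close to permeability times the vessel surface in that volume. This matters more than any statistical detail, but I would also make four changes.

First, he should export the intercept too. It estimates fractional plasma volume, vp, and in older people the regions that look leakiest often have the most plasma. One possible reason is that they have more surface, though error shared within a single fit could also link the two. Labs disagree about the pattern, with lesion vp sometimes lower in small vessel disease, so he needs to inspect both directions in his own sample.

Second, he should narrow the reference mask to normal-appearing tissue about as far between cortex and ventricles as the hyperintensities. Otherwise he may be comparing mostly periventricular tissue with mostly superficial tissue.

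Third, he should recast the t-test as a mixed model, with slope as the response, tissue as the predictor and a random intercept per participant, and then add regional vp to that very model. An ordinary analysis of covariance that treated the rows as independent would discard the pairing, which alone can make significance disappear.

Fourth, he should set the two tissue coefficients and their intervals next to regional vp, and look at how far the coefficient moves. An appreciable move means that his answer depends on adjusting.

He should resist picking a winner. Wide vessels enclose more plasma per unit surface than narrow ones, so equal vp does not imply equal surface. The adjusted difference can vanish despite leakier walls, or persist without them.

At the meeting he should show vp and both contrasts as leakage results, and propose a separate measurement of vessel surface to pursue permeability.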